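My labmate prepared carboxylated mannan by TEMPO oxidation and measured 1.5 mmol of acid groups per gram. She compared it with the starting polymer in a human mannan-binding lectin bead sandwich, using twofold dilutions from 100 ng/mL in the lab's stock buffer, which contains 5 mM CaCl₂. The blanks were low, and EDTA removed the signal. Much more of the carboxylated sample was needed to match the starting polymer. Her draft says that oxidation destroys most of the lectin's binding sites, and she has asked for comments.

The draft claims more than one buffer can show. With this lectin, 5 mM calcium can understate binding to carboxylated mannan relative to native mannan. Her highest carboxylate concentration is just 0.15 µM, so bulk calcium is not being used up, but local calcium association, charge screening or a conformational change could still matter.

She should retitrate both samples at 5, 30 and 100 mM CaCl₂, keeping each concentration from capture to detection and giving each its own blank. Native mannan may saturate at a few ng/mL, so the dilutions must go well below that. She can then compute R = carboxylated concentration ÷ native concentration at matching unsaturated, blank-corrected signals.

If R shrinks while the native curve holds still, the buffer contributed to the deficit. Recovery at 30 mM and above is likely to be incomplete, and no established correction factor can replace the measurement. Her main comparison belongs at the first calcium level on R's plateau, with the full series alongside. Even that gap combines capture and detection, so it does not count destroyed sites.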